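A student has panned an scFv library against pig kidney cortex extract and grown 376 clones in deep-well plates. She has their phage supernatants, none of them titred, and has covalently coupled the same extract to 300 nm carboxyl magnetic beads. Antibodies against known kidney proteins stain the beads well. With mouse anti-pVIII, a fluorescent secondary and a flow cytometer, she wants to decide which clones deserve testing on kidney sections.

**1. When should she first wash the beads?**

She should wash only after primary staining. She incubates 40 µL of beads (about 200 ng protein) with 100 µL of supernatant overnight at 4°C, adds anti-pVIII straight in at 1 µg/mL, and shakes for an hour at room temperature. She then pellets the beads, washes once in PBS, stains with about 4 µg/mL secondary, and records the geometric mean of 10,000 events.

**2. Why not remove unbound phage first?**

Some phage cling nonspecifically through PBS washes and get stained, so prolific clones can resemble binders. Leaving free phage present can keep background lower and less dependent on titre, while binders remain detectable. Free phage probably absorb spare antibody, although that explanation is untested.

**3. How can she justify one cutoff for every well?**

The evidence comes from one system, so she first runs phage lacking scFv at 10^8 to 10^10/mL, with and without the early wash, and chooses the flattest, least variable background. A known binder checks for dimming. Clones reaching twice the control average, an arbitrary threshold, go on to titring, sequencing and sections.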